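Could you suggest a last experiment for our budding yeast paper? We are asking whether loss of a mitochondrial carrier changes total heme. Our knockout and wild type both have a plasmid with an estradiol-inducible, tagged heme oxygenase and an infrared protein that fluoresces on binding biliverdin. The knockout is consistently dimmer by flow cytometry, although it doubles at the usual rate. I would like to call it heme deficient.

Most people would first leave out the estradiol and measure heme chemically. A deficit could survive both checks and still become an excess once the sensor is gone. Uninduced cells can make some oxygenase, which consumes heme and may shift its balance differently in each genotype, even at normal growth rates.

Build the experiment around yeast that lack the sensor.

1. Transform both strains with empty vector. Grow them beside induced and uninduced sensor cultures, with identical medium, heme supply and harvest time.
2. Determine heme chemically in all six groups, normalize to biomass, and take R = knockout/wild type for each condition.
3. Estimate log(R with sensor) − log(R with empty vector) across biological replicates. A confidence interval clearly excluding zero indicates that the construct changes the effect.
4. Blot uninduced cells for the tag.
5. Check the empty-vector pair by both pyridine hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter. Disagreement leaves the question open.

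Call the knockout deficient only if the empty-vector pair supports it. Evidence for reversal is thin and bacterial, so yeast needs this test of its own.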